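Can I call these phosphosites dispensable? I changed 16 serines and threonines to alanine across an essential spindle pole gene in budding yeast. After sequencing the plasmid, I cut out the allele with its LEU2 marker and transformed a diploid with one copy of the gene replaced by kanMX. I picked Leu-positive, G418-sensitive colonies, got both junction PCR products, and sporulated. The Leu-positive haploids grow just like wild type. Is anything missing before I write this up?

**Best answer:** You haven't yet shown that those haploids carry all 16 changes. The diploid's other chromosome has wild-type sequence that can erase substitutions during integration, leaving your markers and junctions looking perfect. That would favor normal growth.

Amplify the whole gene from haploids of several independent transformants, sequence it, and check every site. Count any restored site as untested. If sites keep reverting, put the complete allele with its native promoter on a centromeric plasmid, recover deletion haploids carrying it, and resequence. Compare their growth with wild type on the same vector.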